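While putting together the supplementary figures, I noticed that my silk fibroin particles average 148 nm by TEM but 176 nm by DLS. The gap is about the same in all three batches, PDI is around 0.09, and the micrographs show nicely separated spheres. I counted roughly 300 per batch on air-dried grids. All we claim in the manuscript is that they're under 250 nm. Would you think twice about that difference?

No, that difference is what you would expect, and both measurements comfortably support your claim of under 250 nm.

DLS measures hydrated particles in suspension and weights the larger ones heavily, whereas your TEM value is a number average of particles that have shrunk on drying. Both effects make the DLS figure larger, and a gap of 28 nm, or about 19%, is ordinary for protein particles. Its consistency across three batches, the low PDI and the well-separated spheres give no reason to suspect aggregation, and 300 particles per batch is plenty.

Report both values with their standard deviations, labelling the DLS result as the Z-average hydrodynamic diameter (if that is what you used) and stating the dispersant and temperature. Word the claim as a mean diameter below 250 nm, since an average doesn't imply that every particle is below that size.

For the legend, you could write: "Mean diameters were 148 nm by TEM (about 300 particles from each of three batches) and 176 nm by DLS (PDI about 0.09). The larger DLS value is consistent with hydration and intensity weighting." No further experiments are needed.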